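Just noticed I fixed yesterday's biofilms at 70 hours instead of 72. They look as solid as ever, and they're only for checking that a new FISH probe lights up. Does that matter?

No, two hours in a three-day biofilm won't matter for checking a FISH probe. The cells will have essentially the same amount of target rRNA at 70 hours as at 72. Write down the actual time and go ahead with the hybridization.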